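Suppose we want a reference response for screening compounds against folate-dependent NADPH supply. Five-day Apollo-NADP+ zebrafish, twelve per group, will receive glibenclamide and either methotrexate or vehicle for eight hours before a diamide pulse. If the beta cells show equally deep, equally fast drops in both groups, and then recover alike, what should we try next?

Unequal oxidant delivery is the obvious worry, but the matching drops argue against it. More important is the long exposure to a blocker, which can reach an earlier step and withhold the material whose buildup we are awaiting. Prolonged bafilomycin, meant to stop lysosomes digesting a protein, can leave it in the Golgi instead, probably by stalling its exit, so delivery is underestimated.

Here the awaited material is oxidised NADP+. Hours of methotrexate may inhibit NAD kinase and stop stress from enlarging that pool, so we would discard a usable reference drug.

Co-treatment erases the response, whatever the mechanism. Retain eight hours of 20 µM glibenclamide, but add 50 µM methotrexate at hour seven. Score anisotropy after ten minutes of washout minus its pre-pulse value. This plateau shift becomes negative and provides the reference, whereas half-time remains similar to vehicle.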